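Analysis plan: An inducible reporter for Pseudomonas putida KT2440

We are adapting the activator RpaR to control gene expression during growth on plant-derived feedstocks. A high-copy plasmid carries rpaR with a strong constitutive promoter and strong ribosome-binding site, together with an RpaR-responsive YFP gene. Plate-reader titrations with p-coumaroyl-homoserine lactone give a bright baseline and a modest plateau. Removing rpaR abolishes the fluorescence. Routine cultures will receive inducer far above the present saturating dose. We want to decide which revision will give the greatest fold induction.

Three features all push RpaR abundance upward: promoter strength, translation strength and plasmid copy number. Together they can produce enough activator to turn on YFP without ligand and even hold down the plateau, possibly by consuming shared resources. Changing the YFP promoter would leave that surplus in place.

Our first revision will therefore lower RpaR translation to about 1% of its current level. A second will go lower by adding an inefficient start codon. YFP translation will stay strong.

For both revisions and the parent, we will fit background-corrected fluorescence per OD to S = b + (a − b)c^h/(EC50^h + c^h), with dose c, baseline b, plateau a, midpoint EC50 and Hill coefficient h. We anticipate a much lower b, possibly a higher a, and a higher EC50. We will select the greatest S(c)/b among designs whose baseline is resolvable above autofluorescence and whose working dose is at least EC50 × 19^(1/h).

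These expectations rest on a related activator in E. coli. The titrations will show whether they hold in this host.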